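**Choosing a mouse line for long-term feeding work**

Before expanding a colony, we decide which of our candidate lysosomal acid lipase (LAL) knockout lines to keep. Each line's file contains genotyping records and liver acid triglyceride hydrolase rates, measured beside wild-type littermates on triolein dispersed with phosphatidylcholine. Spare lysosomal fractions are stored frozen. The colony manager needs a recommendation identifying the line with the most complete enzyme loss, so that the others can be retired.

Most people would first rank the recorded rates, but that could discard a true knockout.

1. Set those rates aside. Phosphatidylcholine alone suits studies of other acid lipases, and can leave LAL-null liver looking fully active.
2. Retest the spare fractions on 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), because LAL needs negatively charged phospholipid for full activity.
3. Subtract rates with 20 µM Lalistat 2 from vehicle rates, since this inhibitor reveals LAL's share.
4. Keep the line whose share is nearest zero, provided its wild-type controls show clear inhibition.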